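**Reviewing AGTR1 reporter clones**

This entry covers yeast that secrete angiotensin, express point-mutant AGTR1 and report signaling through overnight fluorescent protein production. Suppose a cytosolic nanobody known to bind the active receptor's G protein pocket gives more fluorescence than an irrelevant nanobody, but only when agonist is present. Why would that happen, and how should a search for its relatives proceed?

1. **Take the increase seriously.** Such nanobodies raise stimulated output roughly two- to tenfold or more without raising baseline, so a dim gate discards them.
2. **Leave the cause open.** They increase surface receptor, and larger increases accompany stronger signaling. Chaperoning may outweigh G protein competition, or the main effect may be higher affinity for scarce agonist.
3. **Verify the direction.** Compare binder and control separately at zero, intermediate and maximal agonist, correcting for density. This establishes direction without identifying mechanism.
4. **Follow the result.** If the increase holds, collect bright cells to find relatives.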